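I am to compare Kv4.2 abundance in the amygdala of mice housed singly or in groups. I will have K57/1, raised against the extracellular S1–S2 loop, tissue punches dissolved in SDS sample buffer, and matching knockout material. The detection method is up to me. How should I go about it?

An antibody described by the side of the membrane it should recognize makes me pause. If I search only where an immunogen points, I can miss label that turns up opposite. K57/1 is such a case: in aldehyde-fixed amygdala it marks the cytoplasmic side, for unknown reasons, so counting only external particles would badly underestimate it.

That mistake, though, requires a membrane with two sides to choose between. My samples will be dissolved in detergent. There will be no inside or outside left, and no face to overlook.

An ordinary immunoblot is the way to start. I'll load equal protein, include the usual knockout lane to identify the band, and compare intensities within the linear range, normalized to total protein.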